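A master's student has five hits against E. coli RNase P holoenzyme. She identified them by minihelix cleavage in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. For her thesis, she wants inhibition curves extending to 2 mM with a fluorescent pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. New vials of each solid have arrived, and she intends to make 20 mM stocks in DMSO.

**Question 1. What is likely to happen if she proceeds, and why might she miss it?**

Cleavage will probably be much slower even without inhibitor. The solvent percentage is 100 × highest dose / stock concentration, here 100 × 2 / 20 = 10%. That suited her screen, but tolerance is a property of enzyme, substrate and buffer together. RNase P can bear 30% DMSO with a minihelix in high magnesium and salt, and only about 2% with a pre-tRNA mimic at lower levels of both. Whether substrate or buffer matters more is unresolved. She could miss the loss because normalization defines her vehicle wells as fully active, however slow they are.

**Question 2. What should she do before dissolving the solids?**

The known limits come from a handful of bacterial assays, so she should measure her own. Using the exact new substrate and buffer, she tests 0, 0.5, 1, 2, 5 and 10% DMSO and divides each initial rate by the rate at zero. Ratios near one are acceptable. If 10% passes, she keeps DMSO. If her ceiling is 2%, she needs 100 mM stocks, which may not dissolve. The alternative is to make 20 mM stocks in PEG 200, giving 10% final, a level that can support such curves. She must confirm solubility and repeat the titration with PEG.

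**Question 3. How should she collect and interpret the curves?**

She holds the solvent constant across doses, picks time points from the linear phase in that solvent, and includes a solvent-free control. A denaturing gel should confirm both cleavage and inhibition, since fluorescence can mislead. Her IC₅₀ values may rise or fall relative to the minihelix assay, sometimes by an order of magnitude. She should therefore support each hit with direct binding and dose-dependent substrate displacement, and test whether it merely binds the substrate RNA.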